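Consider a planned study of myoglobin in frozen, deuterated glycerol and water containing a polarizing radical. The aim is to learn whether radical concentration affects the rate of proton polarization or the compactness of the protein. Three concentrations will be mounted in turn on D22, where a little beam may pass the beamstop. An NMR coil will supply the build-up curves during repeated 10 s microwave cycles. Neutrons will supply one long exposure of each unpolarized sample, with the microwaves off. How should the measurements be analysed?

Ordinary NMR fitting and static scattering reduction are sufficient here.

Extra care is needed when a weak polarization signal is extracted from neutron frames repeated in a cycle. With 50 ms frames in a 10 s cycle, the crossed-wire detector on D22 modulates leaked beam by nearly one part in a thousand. Subtracting the cycle mean leaves that oscillation intact, so such experiments call for an identically cycled blank as well.

In this design, however, all the kinetics come from the NMR coil. The time-dependent signal never passes through the neutron detector, which records only a static pattern. The work therefore proceeds as usual.

1. Integrate the proton NMR line at each time in the cycle, after correcting its baseline. Calibrate against the thermal equilibrium signal if absolute polarization is wanted.

2. Average equivalent times across cycles once the response repeats steadily.

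3. Fit each build-up segment. If one exponential describes it, use P(t) = P∞ + (P₀ − P∞)exp(−t/τ), where P₀ is the starting polarization, P∞ is its limit and τ is the time constant. Inspect the residuals.

4. For the neutron exposures, let the polarization relax and position the beamstop carefully. Measure the sample, matching solvent, empty cell and blocked-beam background, together with the usual transmissions.

5. Normalize to the incident monitor, correct for background, transmission, thickness and detector efficiency, and mask pixels affected by direct beam. Average radially and subtract the solvent.

6. Fit ln I(Q) = ln I(0) − Q²Rg²/3 over the range where QRg is below about 1.3, obtaining the radius of gyration Rg.

Compare τ and Rg, with their uncertainties, across the three concentrations. The static solvent measurement provides the background needed for the structure, so allocate no beam time to a cycled blank.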